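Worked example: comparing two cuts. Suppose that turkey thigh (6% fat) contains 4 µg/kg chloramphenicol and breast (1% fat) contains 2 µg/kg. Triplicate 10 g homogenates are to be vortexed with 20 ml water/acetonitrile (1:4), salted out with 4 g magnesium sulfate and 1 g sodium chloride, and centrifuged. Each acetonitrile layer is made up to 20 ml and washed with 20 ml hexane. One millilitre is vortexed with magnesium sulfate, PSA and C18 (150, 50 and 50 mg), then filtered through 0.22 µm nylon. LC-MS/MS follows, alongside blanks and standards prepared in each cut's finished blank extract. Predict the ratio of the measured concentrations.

Standards prepared in finished blank extract correct for each cut's ion suppression but not for extraction losses, so the ratio depends on whether recovery differs between cuts.

Chloramphenicol could remain in the tissue or water. Each tube holds roughly 11 ml of water against 16 ml of acetonitrile, which precipitates protein and readily dissolves this neutral drug. A rough partition coefficient of 10 after salting out would leave about 6% behind, similarly for both cuts.

Fat could also carry drug away or overload the cleanup. Thigh contributes 0.6 g and breast 0.1 g, but chloramphenicol (log P about 1) strongly prefers acetonitrile to fat or hexane, and 20 ml of hexane easily accommodates either load. Only 1–2 ng reaches the sorbents and filter, so adsorption deserves consideration, but PSA mainly retains acids, while C18 and nylon hold little chloramphenicol from acetonitrile. Lowering the ratio to 1.5 would require thigh recovery to be a quarter below breast recovery, whereas a few percent is plausible.

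Complete recovery would give extracts of 2 and 1 ng/ml, comfortably measurable by LC-MS/MS. Both results may read slightly low, but the predicted thigh-to-breast ratio is about 2:1.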